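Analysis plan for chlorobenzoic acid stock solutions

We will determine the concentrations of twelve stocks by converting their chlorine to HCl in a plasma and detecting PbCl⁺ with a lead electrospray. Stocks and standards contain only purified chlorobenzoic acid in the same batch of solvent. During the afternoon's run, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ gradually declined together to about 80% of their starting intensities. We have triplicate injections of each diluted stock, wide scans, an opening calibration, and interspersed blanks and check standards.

Normalizing to reagent ions misleads when a sample's matrix converts them into other ions that still react. With a chloride-selective metal such as lead, phosphorus produces PbH₂PO₄⁺, which probably still ionizes HCl, and the reagent loss then exceeds the chlorine loss about threefold. Here, stocks and standards have the same ingredients, so the stocks bring no extra matrix acid to cause that conversion. The gradual decline points to ordinary drift in spray output or ion transmission. We will therefore normalize as usual.

1. For every injection, we will integrate the PbCl⁺ peak, using the same isotopic peak and integration window throughout.

2. We will sum the intensities of PbOH⁺, PbNO₂⁺ and PbNO₃⁺, including their hydrates, just before each injection. Dividing this sum by its value at the start of the run gives f, the fraction remaining.

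3. We will divide each PbCl⁺ area by its own f, treating blanks, standards and stocks alike. An area recorded at f = 0.80 is thus multiplied by 1.25.

4. We will subtract the mean normalized blank to remove background, including any contribution from chloride in the lead electrolyte.

5. We will fit a straight line to normalized area against chlorine concentration for the opening standards and inspect the residuals. Any stock outside the calibrated range will be rerun at a suitable dilution.

6. As routine quality control, we will require the check standards to fall within 5% of their nominal concentrations. If one fails, we will recalibrate and repeat the injections made since the last acceptable check.

7. We will read each stock's chlorine concentration from the line and multiply by its dilution factor. Each molecule contains one chlorine atom, so this is also the molar concentration of the compound. We will report the mean and standard deviation of the three injections.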